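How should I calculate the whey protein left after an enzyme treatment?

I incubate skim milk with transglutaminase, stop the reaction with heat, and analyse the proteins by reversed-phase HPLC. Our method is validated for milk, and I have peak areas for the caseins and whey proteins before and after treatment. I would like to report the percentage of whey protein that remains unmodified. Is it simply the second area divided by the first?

In transglutaminase-treated milk, whey peaks can grow while whey monomers are being lost. Cross-linked products probably elute under those peaks, although the species have not been identified or the bias quantified. Your validation on ordinary milk does not cover this, and a second HPLC method may also mislead. You need a different separation principle, so step 3 matters most.

1. Prepare milk with 0, 1, 2 and 3 U of enzyme per gram of protein, incubating and inactivating all four identically. Keep some unheated milk to show what heat alone does.

2. Divide each whey peak area by its area in the heated, enzyme-free control. The enzyme cannot make whey protein, so a ratio exceeding one by more than your repeatability signals interference. A ratio near one settles nothing, because loss and overlap can cancel.

3. Run every sample on non-reducing SDS-PAGE, using a 4–20% gradient gel and milk protein standards. If the β-lactoglobulin or α-lactalbumin monomer band fades with dose, that protein is being modified, whatever its peak does. To give a percentage, use calibrated densitometry. A surviving band does not prove native folding.

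4. For a bulk estimate, precipitate casein and denatured whey protein at pH 4.6, filter at 0.45 µm, and measure filtrate nitrogen by Dumas combustion. Subtract non-protein nitrogen, multiply by 6.38, and correct for dilution. Retention is the treated concentration divided by the control concentration. This assay pools all proteins, including any acid-soluble cross-linked material, so put the filtrate on a gel too.

Claim no meaningful loss only if the independent measurements support it with adequate precision. That may well be your outcome, since true loss depends on the enzyme preparation and process. Until then, report the areas and say that preservation is unconfirmed. You can still use your chromatograms to follow casein conversion.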